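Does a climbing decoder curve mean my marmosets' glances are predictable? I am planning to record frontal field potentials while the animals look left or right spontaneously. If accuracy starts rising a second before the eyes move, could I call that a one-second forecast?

Such curves come from gathering moments that all precede a glance, which uses hindsight. Treated that way, even a sluggish random walk with unpredictable choices gives rising accuracy. We don't yet know how much of a brain's rise comes about like this.

Slide a past-only window through the full recording in equal steps and decode the next glance on held-out blocks, ignoring time until the glance in both sampling and scoring. Call it prediction only if that beats a no-signal baseline. Otherwise, report classification without dating the decision from the rise.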